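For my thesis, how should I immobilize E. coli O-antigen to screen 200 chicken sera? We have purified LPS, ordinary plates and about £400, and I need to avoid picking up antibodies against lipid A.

I'd remove lipid A and biotinylate the polysaccharide, since free O-antigen sticks poorly to ordinary plates.

- Heat 5 mg LPS in 1% acetic acid at 100 °C for 90 minutes. Spin out lipid A, extract the supernatant with chloroform and dialyse.
- Label the exposed Kdo with aminooxy-biotin overnight at about pH 5, then dialyse thoroughly.
- Coat streptavidin at 2 µg/mL, block with BSA and add polysaccharide at about 1 µg/mL.
- Start sera at 1:200 and detect with anti-chicken IgY-HRP, including known positives, negatives and streptavidin-only wells.

Core sugars remain, so confirm that positives resist competition by rough LPS, ideally of matching core type.

Price the reagents first. If they exceed £400, coat intact LPS at 5 µg/mL and preabsorb sera with Re LPS, which reduces lipid A reactivity less completely.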